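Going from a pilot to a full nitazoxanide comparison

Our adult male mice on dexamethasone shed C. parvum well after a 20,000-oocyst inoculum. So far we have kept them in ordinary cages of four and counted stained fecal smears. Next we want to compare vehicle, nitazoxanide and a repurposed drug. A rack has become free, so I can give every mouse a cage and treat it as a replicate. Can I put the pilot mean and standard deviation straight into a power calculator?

Those figures describe mice living in fours, and I would keep them that way. Moving to single cages can change the infection you are trying to treat. Where nearly every grouped mouse sheds, around four in ten isolated mice may stay negative, and output can drop by an order of magnitude, sometimes considerably more. The power lost through weak controls can exceed what you gain from independence.

Use the spare rack for additional cages of four. Assign treatments at random to entire cages, with equal group sizes in all three arms. Buy the mice together or block by delivery, as their gut flora differ between lots.

To find the number needed, average each pilot mouse's counts across days and take log(mean + 1). Put the variance of those values into your calculator, then multiply its answer by 1 + (m − 1)ρ. Here m is four and ρ is the correlation between cagemates. Values of 0.1, 0.3 and 0.5 give multipliers of 1.3, 1.9 and 2.5. Round up to whole cages.

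Identify each male and sample him repeatedly, either in the hand or in a clean beaker for roughly ten minutes. One animal cannot stand in for his cage, because cagemates can have very different infections.

Analyze the same log measure with cage as a random effect, leaving nonshedders in. Look at efficacy only after checking that vehicle mice matched the planned frequency and intensity of shedding. Confirm some positive and negative smears by qPCR, and report the housing along with any deaths or separations.

If fighting forces you to rethink the housing, do not assume that pairs behave like fours. For singles, budget for 55–60% shedding and also test 40% with far lower counts. The evidence is narrow and the mechanism unknown, so a fresh pilot is the way to learn whether single cages work in your facility.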